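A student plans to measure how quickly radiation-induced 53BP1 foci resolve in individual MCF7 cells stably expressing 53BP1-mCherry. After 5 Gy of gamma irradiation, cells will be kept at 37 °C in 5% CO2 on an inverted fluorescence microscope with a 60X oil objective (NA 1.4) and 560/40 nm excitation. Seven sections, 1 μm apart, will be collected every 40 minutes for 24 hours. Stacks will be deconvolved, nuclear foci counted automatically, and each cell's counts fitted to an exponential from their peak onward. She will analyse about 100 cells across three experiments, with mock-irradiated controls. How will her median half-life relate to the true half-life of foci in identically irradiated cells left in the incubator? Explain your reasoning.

53BP1 accumulates on chromatin around double-strand breaks and disperses as they are repaired. The mCherry fusion therefore produces countable spots that appear within minutes of irradiation and decline over hours. Fitting from the peak onward leaves out the recruitment phase and estimates how fast the foci resolve.

Her cells have the same reporter, radiation dose, temperature and CO2 as those in the incubator, so the main difference is the excitation light. To change the half-life, that light would have to create new damage, stress the cells enough to slow repair, or bleach foci below the detection limit.

Seven sections at 37 time points make about 260 exposures. Assuming a typical 100 to 200 ms each, that is roughly half a minute to a minute of illumination spread over a whole day. DNA essentially does not absorb at 560 nm, and indirect damage through reactive oxygen species should be slight at ordinary live-cell intensities, especially with 40 minutes of darkness between stacks. Bleaching would shorten the apparent half-life, but most of the decay occurs during the first few hundred minutes, when little light has been delivered. The mock-irradiated cells receive the same exposures and would reveal any appreciable fading or light-induced foci.

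The sampling also suits the process. A half-life of a few hours spans several frames, and 24 hours covers several half-lives. The sections span 6 μm, which takes in most of an adherent cell's nucleus, and missing a steady fraction of foci lowers the height of an exponential without changing its rate. Individual fits will be noisy, but the median of about 100 cells will be fairly stable.

**Her median half-life should be close to the true value for cells left in the incubator**, probably a few hours, within ordinary variation between experiments.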